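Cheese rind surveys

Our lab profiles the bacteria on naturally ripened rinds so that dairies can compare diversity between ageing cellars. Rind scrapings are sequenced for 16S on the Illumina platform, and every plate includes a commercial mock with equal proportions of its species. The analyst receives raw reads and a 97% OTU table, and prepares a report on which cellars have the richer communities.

Filter lightly, and never raise the cutoff merely to make the mock match its label. Rinds carry minor residents that would be lost long before any mock species.

1. Exclude PhiX and other non-16S reads before clustering, because they can form false OTUs.

2. Remove OTUs with fewer than three reads overall, then provisionally those below 0.005% of all reads. This conventional starting point trims the weakest evidence.

3. Review each rind's retained OTUs at surrounding cutoffs with cellar names concealed. Relax the filter if it loses credible OTUs abundant on a few cheeses, since large surveys penalise these.

4. Verify the mock's species and examine its surplus. Patchworks of reference sequences reveal chimeras, whereas rind bacteria point to contamination or leakage.

5. If a several-fold surplus remains, investigate contamination and switch pipeline. UPARSE, mothur and denoisers usually leave few artefacts, while QIIME 1 uclust can leave hundreds, inflating the rinds as well.

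6. Rarefy identically processed samples and repeat the cellar comparison at each cutoff. True rind richness is unknown, so report relative differences and how stable they are.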